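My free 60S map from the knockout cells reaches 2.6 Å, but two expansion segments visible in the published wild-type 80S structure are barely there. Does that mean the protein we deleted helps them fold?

Not on that comparison alone. The likeliest explanation is that those segments are mobile in free 60S, with or without your protein. Long expansion segments routinely vanish from excellent maps because a folded helix that swings around averages away, and the 2.6 Å mostly describes the rigid core. In an 80S structure, they may be held still by the 40S or by bound factors. Free 60S can also lose peripheral order during concentration or freezing, even on continuous carbon.

I'd work through it in this order:

1. Low-pass filter your unsharpened map and the published one to 6 to 10 Å and compare them at a low contour, since sharpening hides mobile RNA. Check that your mask and box don't clip the segments.

2. Look at what they touch in the published structure, and inspect any wild-type free 60S maps from your species in EMDB. If they are weak there too, you have little reason to blame the deletion.

3. Run focused 3D classification without alignment, using a generous soft mask around each segment and about four to six classes. Helical density in several positions means folded but mobile. Also look for assembly factors such as Nmd3 or Nog1, because a free 60S fraction can contain precursors.

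4. If you removed most of the sucrose, which seems to protect free 60S, test for preparation damage, especially if particles clump or the weak regions share one face. Keep about 12% during concentration and 1.2% on the grid, checking contrast since the optimum is uncertain. Density that returns at equal particle numbers and filtering points to the preparation.

5. Make the matched comparison with wild-type free 60S, prepared in the same buffer, especially the same magnesium and sucrose, and processed with equal particle numbers. If your knockout dataset contains 80S particles, reconstruct those first, since it costs no microscope time. Normal segments there would show that they can fold without the protein.

If the segments are reproducibly weaker only in the knockout, and re-expressing the protein restores them, you can say it helps order or stabilise them. That is especially plausible if it binds next to them. A claim about folding needs evidence of altered base pairing, such as DMS or SHAPE probing, along with a check that the rRNA there is intact. For now, describe them as poorly resolved and leave them unmodelled.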